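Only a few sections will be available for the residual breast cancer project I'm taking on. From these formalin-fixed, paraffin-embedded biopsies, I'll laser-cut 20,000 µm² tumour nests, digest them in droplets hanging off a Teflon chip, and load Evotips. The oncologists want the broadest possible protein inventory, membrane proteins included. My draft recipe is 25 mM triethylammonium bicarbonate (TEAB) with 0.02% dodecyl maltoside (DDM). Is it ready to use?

An inventory made with that draft would undersell these biopsies, and its membrane percentage could fool me into feeling pleased. In this hanging preparation, 0.02% DDM slightly increases the membrane share while cutting total protein and peptide identifications. I might not gain a single membrane protein for that price.

So I'm crossing out DDM and keeping the 25 mm-scale stock labels out of it: the droplet is simply 13 µL of 25 mM TEAB. I'll decrosslink with the chip inverted over a −20 °C prechilled plate, on a lidless 90 °C block for 40 minutes. Five minutes' cooling follows, then 2.5 µL of trypsin/Lys-C (5–10 ng/µL, no detergent) and an hour's hanging at 37 °C. Last come 1 µL of 10% formic acid and the spin into conditioned Evotips.

Since labs disagree on the benefit, spare tumour goes first, with five matched nests per recipe in one batch and two separate searches. I'll count protein groups, peptides and membrane proteins. Unless the draft beats plain TEAB on the counts we need by more than replicate noise, the biopsies get no DDM.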